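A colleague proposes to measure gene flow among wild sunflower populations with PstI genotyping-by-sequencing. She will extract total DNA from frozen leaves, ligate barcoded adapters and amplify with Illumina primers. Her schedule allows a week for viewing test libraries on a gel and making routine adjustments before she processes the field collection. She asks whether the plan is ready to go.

Most people would spend that week lowering adapter concentrations if a band appeared near 90 bp. That could miss the source. Mitochondrial DNA gives a dominant product of this size in one common bean PstI protocol. Whether sunflower behaves likewise is an open question, so the plan should include a source check.

She should compare a water library with libraries from total and nuclear-enriched DNA. To enrich, she can suspend ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the sediment. She should amplify all three under her existing conditions, beside an equal input of undigested, unligated total DNA, and view them before size selection.

Organelle DNA becomes the suspect if the band is missing from water and fades with enrichment while the smear survives. She should then adopt enrichment, combine annealing and extension at 72°C with adequately long primers, inspect again and retain 200 to 500 bp fragments. A band behaving otherwise warrants looking into dimers, contamination or failed enrichment. If no short band dominates, she should run her plan as written.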